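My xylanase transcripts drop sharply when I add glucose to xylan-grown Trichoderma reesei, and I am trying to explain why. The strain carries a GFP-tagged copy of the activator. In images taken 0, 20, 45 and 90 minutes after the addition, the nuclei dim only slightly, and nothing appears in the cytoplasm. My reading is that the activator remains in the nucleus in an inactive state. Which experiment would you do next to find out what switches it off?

Concluding that the activator is present but inactive could send you hunting for a switch on a protein that has already been destroyed. GFP can outlast its partner, and it seems to escape poorly from T. reesei nuclei, so dark cytoplasm offers no reassurance.

Repeat the glucose addition, freezing biomass as you take each image. Extract cold with protease inhibitors and run an anti-GFP Western blot with about 20 µg per lane, retaining the region down to free GFP at 27 kDa. Include untagged cells, a light load of GFP-only extract, and a stable fusion to check for damage during extraction.

Measure unsaturated bands, and divide the full-length signal by the total GFP-specific signal in each lane. If this fraction stays high, the images are a fair guide and inactivation is worth pursuing. If it drops, compare the loading-normalized full-length band with your transcripts. Use nuclear fractions for any claim about nuclear amounts.

Fusions differ, so yours may be intact. For now, you can report only that nuclear fluorescence persists.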